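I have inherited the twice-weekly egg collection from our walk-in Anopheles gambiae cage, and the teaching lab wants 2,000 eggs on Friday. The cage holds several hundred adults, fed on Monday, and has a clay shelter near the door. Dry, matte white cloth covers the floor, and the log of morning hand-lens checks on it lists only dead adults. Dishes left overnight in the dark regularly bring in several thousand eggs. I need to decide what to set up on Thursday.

I should keep the existing routine and put out a wet dish with the lights off as normal.

The size of the cage did make me pause. In big cages with reflective floors, this species often lays on the floor during dark nights, probably because the shine suggests water. If I had bare metal underfoot, I would keep a dim lamp pointed at the dish until morning. But this floor is dry, matte cloth, with no shine to mislead them. Dark eggs would show against it under a lens, and the checks have turned up none. With the dishes already yielding well, I have no loss for a lamp to fix.

On Thursday, then, I will soak a sponge, lay it in a 16 cm Petri dish and top it with filter paper. It goes beside the shelter before dusk. On Friday morning I will lift it out, do the customary floor check, and count off 2,000 eggs onto damp paper. I will hold back about 200 more to check hatching on Monday.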